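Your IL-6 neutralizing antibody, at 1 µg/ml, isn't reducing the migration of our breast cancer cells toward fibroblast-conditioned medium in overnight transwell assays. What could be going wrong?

My best bet is that IL-6 isn't the only attractant in your conditioned medium. Fibroblasts also secrete CXCL12, HGF and CCL2, so even complete IL-6 neutralization can leave migration unchanged. Serum can mask its contribution too, so collect the medium with 0 to 0.5% serum and compare it with matched unconditioned medium.

The next possibility is incomplete neutralization. Fibroblasts can produce tens of ng/ml of IL-6, which may be more than 1 µg/ml of antibody can handle. Measure it by ELISA and compare it with the IL-6 concentration used for the datasheet's neutralization assay. Try 1, 5 and 20 µg/ml, preincubate with the medium for an hour at 37°C, and include antibody in both chambers. Check that it recognizes the fibroblasts' species and hasn't been repeatedly thawed. Mouse IL-6 doesn't activate the human receptor, which matters if you're mixing species.

The quickest way to start separating these is a phospho-STAT3 (Tyr705) blot. Treat serum-starved cancer cells for 15 to 30 minutes with control medium, conditioned medium or 10 ng/ml recombinant IL-6, each with antibody or isotype control. If the antibody can't block recombinant IL-6 even at the top dose, request a replacement, quoting the lot number. If it blocks recombinant IL-6 but not conditioned medium, you have either excess IL-6 or another STAT3 activator, such as LIF or IL-11. If it blocks both while migration persists, IL-6 may be dispensable, though migration could need less IL-6 than a visible band does. If recombinant IL-6 produces no increase, your cells may respond poorly or already be saturated by their own IL-6, which MDA-MB-231 cells make in abundance.

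In the next transwell, include recombinant IL-6 alone at the concentration your ELISA gives. If it attracts the cells, find an antibody dose that returns that migration to baseline before trusting a negative result. Also try conditioned medium diluted to 25% and 50%, and add a 6 to 8 hour reading if your cells are fast, since overnight migration can plateau. For human cells, tocilizumab at 10 to 50 µg/ml gives an independent check. If that also does nothing, run a cytokine array to choose the next candidates.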